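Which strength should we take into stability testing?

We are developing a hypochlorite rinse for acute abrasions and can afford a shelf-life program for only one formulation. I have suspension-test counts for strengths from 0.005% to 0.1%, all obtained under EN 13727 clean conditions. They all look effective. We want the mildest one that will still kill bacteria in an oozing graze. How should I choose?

Normally you would choose the lowest passing strength, but clean conditions can flatter chlorine by several logs. Exudate's peptides probably consume it, and your weakest candidate may do nothing. Albumin plus erythrocytes can err oppositely, pushing you too high.

Retest before choosing. Prepare the inoculum in 20 g/L peptone broth, mix it equally with 3 g/L albumin, wait two minutes, and add rinse to 80% of the final volume. Select using kills at 1, 5 and 15 minutes in this mixture of 2 g/L peptone and 0.3 g/L albumin. Validation is sparse, so confirm your choice in similarly diluted acute exudate.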